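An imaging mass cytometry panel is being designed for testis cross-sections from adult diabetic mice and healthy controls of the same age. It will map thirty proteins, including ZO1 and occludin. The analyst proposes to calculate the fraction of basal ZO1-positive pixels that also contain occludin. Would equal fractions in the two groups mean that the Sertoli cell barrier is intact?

The fraction equals double-positive pixels divided by ZO1-positive pixels. A gap lacking both proteins enters neither count, so the fraction cannot measure continuity. Indeed, adult mice lacking claudin-11 retain basal overlap in sections despite leaking and showing fragmented ZO1 in whole mounts. Should diabetes share that pattern, equal fractions would falsely reassure.

Therefore, in several mice per group, pair sections from one testis with ZO1-stained whole tubules from the other, scored blind. Claim continuity only for unbroken cell outlines, and sealing only if interstitially injected tracer stops at the junctions in separate testes.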